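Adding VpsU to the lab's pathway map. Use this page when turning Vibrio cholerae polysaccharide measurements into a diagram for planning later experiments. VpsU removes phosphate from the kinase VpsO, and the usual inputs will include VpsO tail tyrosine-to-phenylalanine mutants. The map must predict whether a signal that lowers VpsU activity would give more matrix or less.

A hasty map would predict more matrix, because certain tail phenylalanine mutants make less. But in one strain, and possibly others, dead VpsO raises output, and phosphorylation inhibits overall.

1. Set the substitutions aside, since they can reverse the inference.
2. Compare polysaccharide in the parent, dead kinase, VpsU mutant and double mutant, which all keep their tyrosines.
3. Blot for VpsO, since levels shift, and confirm that the double mutant loses phosphotyrosine.

If VpsU loss lowers output and dead kinase overrides this, draw VpsU as relieving inhibition and predict less matrix.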